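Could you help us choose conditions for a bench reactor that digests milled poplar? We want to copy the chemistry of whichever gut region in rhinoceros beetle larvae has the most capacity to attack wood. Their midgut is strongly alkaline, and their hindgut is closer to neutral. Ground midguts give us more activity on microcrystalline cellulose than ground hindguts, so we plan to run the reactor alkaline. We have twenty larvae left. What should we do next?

Use those larvae to confirm which region to copy. Your midgut signal may come mainly from tissue enzymes, which probably never contact poplar in the alkaline lumen. Counting only the contents could put the hindgut ahead.

1. Weigh the larvae, reserving a few for intact-segment controls.
2. Open each remaining gut region in its own dish of cold, pH-matched buffer. Cut the midgut's peritrophic membrane too, and flush out all fluid and poplar without scraping. Put the wall in a separate tube before any grinding. This is the decisive step.
3. Disrupt and centrifuge each fraction. Keep the supernatant, and recover bound enzyme from the washed pellet with mild detergent.
4. Assay both at the region's pH with blanks. Multiply rates by extract volume over assayed volume, divide by larval mass, and add them.
5. Confirm that contents plus wall approach the intact controls, then compare midgut contents with all hindgut contents combined.

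Take your starting conditions from the winner. There is too little evidence to predict it for your species, and these assays show only capacity, so verify poplar conversion in small flasks first.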